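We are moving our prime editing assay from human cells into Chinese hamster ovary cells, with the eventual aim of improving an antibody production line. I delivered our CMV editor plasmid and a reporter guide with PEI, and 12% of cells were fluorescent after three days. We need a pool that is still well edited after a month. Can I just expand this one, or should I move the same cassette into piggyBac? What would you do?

A reading like yours arises from uneven uptake: cells receiving the most plasmid are likeliest to be edited, and they also receive the most PEI. In HEK293 cultures, the edited share tends to shrink after three days even without a growth penalty from the edit, probably through toxicity. Support for this is narrow, and it does not hold for every cell type and reagent, so test your hamster line.

Sample at three-day intervals until you reach a plateau, and divide that value by 12% to obtain retention. Meanwhile, sort bright and dark cells and let them recuperate. Grow bright cells 1:1 against dark cells, and separately against untransfected ones, for twelve days. If these stay balanced while your pool slides, screen gentler reagents for the best late yield.

Integrate only if delivery still limits you, and swap CMV for CAG first. CMV can work poorly once integrated in human lines, possibly through silencing. Couple the editor to puromycin resistance with P2A, keep the drug on, and run a transient control. If editing is scant a week later, check that the editor is being made before ordering new guides.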